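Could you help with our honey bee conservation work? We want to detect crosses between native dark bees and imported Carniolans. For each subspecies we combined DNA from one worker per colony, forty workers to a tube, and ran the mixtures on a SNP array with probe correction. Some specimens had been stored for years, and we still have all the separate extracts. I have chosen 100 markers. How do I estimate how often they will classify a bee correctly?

Most people would simulate crosses straight from the corrected frequencies, perhaps reserving a few tubes for validation. That can promise too much. Measurement error makes the subspecies appear further apart, and an allele that is scarce in one may register as absent, making the marker seem diagnostic. Reserved tubes suffer equally, and even a nearly perfect calibration correlation cannot exclude the problem.

Start with your separate extracts. Individually genotype the members of several mixtures, preferably ones that did not contribute to probe correction. Include older specimens, as degraded DNA may behave worse. Holding the comparison population constant, work out Fst from the individual calls and from the mixtures, both genome-wide and for your 100 markers. The gap is your inflation. It might be several percent of panel Fst, but there is little evidence to carry over to bees, so rely on your measurement.

Next, look at the true frequencies of alleles the mixtures failed to detect, and use them to choose a small value, ε. Try 0.025 initially. Set every pooled 0 to ε and every pooled 1 to 1 − ε.

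Then take each frequency f and generate values from Beta(kf, k(1 − f)), using k = 200. Stop at the first that sits nearer than f to the other subspecies' frequency. Do this for both subspecies. Any reference population you later type entirely bee by bee is exempt.

Now check that panel Fst has dropped by at least the gap you measured. A smaller k gives a stronger push. Once it has, simulate your crosses and score the assignments.

Finally, rerun the exercise with populations that were not involved in picking the SNPs, to address selection bias.

Present the outcome as a deliberately cautious forecast. The shifted frequencies are not unbiased estimates, and the procedure has only been evaluated with simulated hybrids.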